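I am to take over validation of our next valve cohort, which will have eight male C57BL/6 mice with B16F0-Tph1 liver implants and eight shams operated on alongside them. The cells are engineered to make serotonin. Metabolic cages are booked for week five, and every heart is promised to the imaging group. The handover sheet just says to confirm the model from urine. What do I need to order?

My first thought is 5-HIAA, as in patients. But in these mice it can sit near sham levels while the right heart valves enlarge, so I could fail a good cohort. I need serotonin too, plus creatinine, all from the same 24-hour collections. Then I can compare log(serotonin/creatinine) against our shams without touching the hearts. Results aren't consistent across labs, so I must see which marker separates our own groups. I'll order all three assays, and if only serotonin distinguishes the groups, I'll lead with it and report both markers.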